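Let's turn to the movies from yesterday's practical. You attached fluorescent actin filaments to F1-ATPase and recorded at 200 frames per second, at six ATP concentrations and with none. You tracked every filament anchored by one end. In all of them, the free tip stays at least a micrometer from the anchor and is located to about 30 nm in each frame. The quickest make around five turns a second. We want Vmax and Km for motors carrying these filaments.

Before we count turns, ask when counting would let us down. With tiny probes, the orbit can be about as small as the position noise, so many working motors look like blobs. Keep just the attractive circles and you may be keeping a slow minority. Include the blobs and noise throws the position across the center, costing you turns. With data like those, you would both find and time the rotors from the excess of forward over reverse spectral power.

Now look at our numbers. Every tip sits more than thirty times its position error from the axis. No rotating filament can hide as a blob, noise will not carry a tip across the center, and nobody was left out for looking untidy. So we go ahead with ordinary angle tracking.

First, locate each axis, using the anchor or a circle fitted to the tip positions. Call it xc, yc.

Second, calculate the angle in each frame as atan2(y − yc, x − xc).

Third, unwrap it, adding or subtracting 2π wherever consecutive values jump by more than π. Our fastest filaments advance about nine degrees per frame on average, so there is no ambiguity.

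Fourth, plot cumulative angle against time. Without ATP, you should see wobbling with no sustained progress. An active motor climbs in one direction. Note how many filaments never turn, and report that number separately.

Fifth, fit a slope to each active trace and divide by 2π to get revolutions per second. Treat long inactive spells by one consistent rule, but keep the ordinary waits between steps at low ATP, because those are part of the kinetics.

Finally, average the motors at each concentration, calculate standard errors across molecules, and fit speed = Vmax[ATP]/(Km + [ATP]). Check that filament lengths are comparable across concentrations and state them with your answer, because your Vmax describes the motor under that load.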